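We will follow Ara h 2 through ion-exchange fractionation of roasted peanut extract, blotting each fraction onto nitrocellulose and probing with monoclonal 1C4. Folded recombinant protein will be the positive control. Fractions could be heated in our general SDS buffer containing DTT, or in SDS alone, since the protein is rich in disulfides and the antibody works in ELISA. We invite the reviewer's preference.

Review: One antibody will decide which fractions are kept, and its performance will be judged on a different form of the protein from the one being purified. A selective detector can respond well to its standard and poorly to a variant, making plentiful material seem scarce. Fluorescent DNA assays, for instance, read low on phage T4 DNA, probably because sugars on its bases interfere with the dye.

Here the standard is recombinant and the variant comes from peanuts, so you could discard your richest fractions while the control looks perfect.

Analogy cannot choose the buffer, but this antibody's behaviour is known. Without reduction, 1C4 can miss roasted-peanut Ara h 2 entirely while still detecting the recombinant. The reason is unknown, and neither the disulfides nor ELISA performance justifies omitting DTT. Use the first buffer, at a final 75 mM DTT, and heat at 95 °C for 10 minutes. Before discarding any fraction, confirm that reduced starting extract gives the two bands near 16–18 kDa.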